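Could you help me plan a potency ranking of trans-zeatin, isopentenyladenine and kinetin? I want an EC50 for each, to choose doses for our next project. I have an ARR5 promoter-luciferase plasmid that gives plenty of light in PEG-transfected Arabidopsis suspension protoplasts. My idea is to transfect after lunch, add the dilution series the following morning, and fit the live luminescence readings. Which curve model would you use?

A four-parameter logistic is reasonable, but first change your timetable. Overnight, hormone-independent luciferase background builds up and can conceal most of the induction, even though native targets still respond. Nearly flat curves give unreliable EC50s, and dividing by baseline won't repair them.

Transfect early, add 200 µM D-luciferin 6 hours after washing, and record an hour's baseline. Then add your dilutions and mock, resume reading immediately, and fit the mock-subtracted areas under the curves. This timing comes from one culture, so first compare 4, 6 and 8 hours with overnight in yours.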